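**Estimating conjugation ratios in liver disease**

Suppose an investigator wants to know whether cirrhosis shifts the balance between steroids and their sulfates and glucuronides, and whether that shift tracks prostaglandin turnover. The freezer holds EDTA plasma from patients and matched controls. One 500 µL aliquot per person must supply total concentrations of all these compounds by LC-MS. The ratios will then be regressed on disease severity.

Most analysts would first add phosphoric acid to loosen protein binding, then precipitate. However, this acid can reduce recovery, while precipitation alone can bury bound analytes in the pellet. Since cirrhosis alters binding proteins, unequal losses could masquerade as altered conjugation.

The better starting point is a short proteinase K digestion, which improves recovery, probably by releasing analytes before the proteins aggregate.

1. Equilibrate the aliquot with internal standards for 5 minutes at 4 °C.
2. Add 10 µL each of 20 mg/mL proteinase K and 0.25 M CaCl2, without acid.
3. Shake vigorously at 37 °C for 15 minutes.
4. Precipitate with 250 µL of 0.1 M ZnSO4 and 500 µL of cold methanol, shaking for 10 minutes at 4 °C. Solid-phase extraction alone can leave enough protein to foul the column.
5. Centrifuge for 10 minutes at 3,200 × g and 4 °C.
6. Combine 750 µL of supernatant with 450 µL of water. At about 25% methanol, HLB retains the panel without prior evaporation.
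7. Apply to 20 mg of conditioned HLB. Wash with water and then 5% acetonitrile, and elute with acetonitrile, using 1 mL each.

Do not substitute MTBE extraction, which misses conjugates and most prostaglandin metabolites, or strong anion exchange, which can trap sulfates.

Support for digestion is still narrow, so verify it before calculating ratios. Prepare digested and undigested aliquots at three spike levels. Percent recovery is 100 × (area spiked before preparation)/(area spiked afterwards), divided by the fraction transferred, here about 0.59, when equal amounts are spiked. Use raw areas, since internal standard ratios hide losses. Spikes may not bind as native hormones do, so also compare endogenous yields in patient and control pools. Confirm that yields plateau with digestion time, and include an enzyme blank and reference plasma.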